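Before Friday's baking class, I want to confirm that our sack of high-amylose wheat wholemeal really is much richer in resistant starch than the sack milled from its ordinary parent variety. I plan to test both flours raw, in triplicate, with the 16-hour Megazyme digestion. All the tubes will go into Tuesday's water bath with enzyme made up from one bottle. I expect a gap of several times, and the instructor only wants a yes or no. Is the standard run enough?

I should run the assay as planned and compare the two flours directly.

The thing that would make me hesitate with raw wheat wholemeal is a comparison across lots of pancreatic α-amylase. Swapping the lot can be enough to double the reading, even when the labels give equal activity. The kit controls can sit still through that, as can purified high-amylose bread wheat starch. If I were setting Tuesday's value against a number from an older kit, good controls wouldn't reassure me. I'd need to try both wholemeals with both lots, or measure them again together.

But every tube here gets enzyme from one bottle, so there is no lot difference between the sacks. The contrast is also a large one. High-amylose wheat reads several times higher than its normal counterpart within a lot, even when different lots give different values. Buying a second lot would add nothing to a yes or no.

That leaves an ordinary job.

1. I'll mix each flour well and weigh out three portions, with a separate portion for moisture.
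2. I'll prepare enough enzyme for all the tubes and copy the lot number into my notebook.
3. I'll include the kit control and our usual reference wholemeal, and digest everything together for 16 hours.
4. On Wednesday I'll wash and dissolve the pellets, convert the starch to glucose and read it against the reagent blank and glucose standard, following the booklet.
5. I'll check the control and the agreement among replicates, then compare the means on a dry-weight basis.

Nobody is asking for an exact ratio, which is what would call for two lots. If the high-amylose sack comes out several times higher, I'll tell the instructor yes and send both sacks to the class.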